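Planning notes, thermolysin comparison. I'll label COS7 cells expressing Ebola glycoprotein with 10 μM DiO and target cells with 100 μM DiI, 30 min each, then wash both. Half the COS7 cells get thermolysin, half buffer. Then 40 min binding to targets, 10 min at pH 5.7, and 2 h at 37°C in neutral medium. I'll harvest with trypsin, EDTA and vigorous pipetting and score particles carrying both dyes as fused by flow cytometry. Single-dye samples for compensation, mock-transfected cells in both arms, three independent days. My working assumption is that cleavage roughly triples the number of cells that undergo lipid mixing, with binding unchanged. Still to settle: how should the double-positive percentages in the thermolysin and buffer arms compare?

I start with what the cytometer counts, which is any particle carrying both dyes. That includes fused and hemifused cells, both appropriate for a lipid-mixing measurement, but it could also include unfused pairs that survive harvesting. If those were as common as true events in the buffer arm, a threefold effect would appear as only twofold. Here, though, trypsin, EDTA and vigorous pipetting attack the protein contacts holding pairs together, whereas merged membranes should mostly stay joined. I'd expect a small residue, and with binding unchanged it should be similar in both arms. I'd avoid a tight singlet gate, since that would discard real fusion products too.

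Next I wonder about dye passing between cells without fusion, particularly with DiI at 100 μM. Carry-over of dye aggregates or uptake of labelled debris is possible, but these long-chain dyes exchange poorly once in a membrane, and the cells are washed. Over about three hours, I'd expect mostly dim transfer, distinguishable from the substantial sharing that follows membrane merger. The mock-transfected samples experience the same contact, acid pulse and harvest, so they measure this background, including any change caused by thermolysin. They may not fully capture glycoprotein-dependent sticking, but that would have to survive the harvest in large numbers to matter.

I therefore expect the thermolysin arm to have roughly three times the double-positive percentage of the buffer arm, given the working assumption, after subtracting each arm's mock value. The raw ratio should be somewhat lower. Purely as an illustration, a 1% background with true rates of 5% and 15% would read as 6% and 16%. I'd express the counts as a fraction of all DiO-positive particles and describe the result as increased lipid mixing, since it doesn't distinguish hemifusion from complete fusion.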